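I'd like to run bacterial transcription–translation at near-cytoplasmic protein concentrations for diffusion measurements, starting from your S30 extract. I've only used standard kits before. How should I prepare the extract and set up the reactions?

I'd express your tracer at ordinary extract concentration and concentrate afterward. Cytoplasm holds roughly 200 mg/mL protein, against 10 to 15 in a standard reaction, and with a standard mix synthesis usually falls off well before that.

1. Measure the extract's protein concentration, and budget at least 1 mL of reaction per 50 µL of final sample.
2. Start with 10 to 15 mg/mL extract, its matching energy and amino acid mix, about 100 mM potassium glutamate and 5 to 10 nM plasmid. Titrate magnesium from 6 to 16 mM.
3. Express monomeric GFP in a thin layer for four hours at 30 °C.
4. Concentrate in a 10 kDa spin filter at 4 °C, mixing periodically. This leaves salts roughly unchanged, but slows greatly above 100 to 150 mg/mL.
5. Clear aggregates, remeasure protein and load a sealed, passivated chamber. Use FRAP for micromolar tracer or FCS for nanomolar.

Omit PEG, which adds its own crowding, and save the filtrate to make a matched dilution series.

If you need ongoing synthesis, concentrate the extract first and test 50, 100 and 150 mg/mL. Concentrated extract tends to need more NTPs, so try one, two and three times the usual level (1 mM each ATP and GTP, 0.67 mM each CTP and UTP), going higher if yield keeps rising, then retune magnesium. Dialyzing the reaction against feeding solution helps too, but lowers the NTP requirement, so titrate again. To go higher in protein, shrink droplets or vesicles osmotically, remembering that salts concentrate too. If you only need diffusion, adding purified GFP to concentrated extract is simplest.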